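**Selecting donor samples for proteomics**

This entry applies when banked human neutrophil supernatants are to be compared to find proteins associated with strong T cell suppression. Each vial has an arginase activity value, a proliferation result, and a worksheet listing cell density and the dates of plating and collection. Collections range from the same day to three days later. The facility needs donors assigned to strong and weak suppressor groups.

1. Calculate each vial's conditioning time first. A small stimulant appears within minutes, but arginase needs approximately 48 to 72 hours to prevail, so pooled rankings can simply sort donors by collection day.
2. Set aside harvests of 24 hours or less. These can enhance proliferation even when arginase activity is high, and they do not identify weak suppressors.
3. Group donors by proliferation only among late harvests matched for duration and density, because both affect depletion.
4. Confirm the window with a local time course of arginine and proliferation, since evidence for these timings is limited.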